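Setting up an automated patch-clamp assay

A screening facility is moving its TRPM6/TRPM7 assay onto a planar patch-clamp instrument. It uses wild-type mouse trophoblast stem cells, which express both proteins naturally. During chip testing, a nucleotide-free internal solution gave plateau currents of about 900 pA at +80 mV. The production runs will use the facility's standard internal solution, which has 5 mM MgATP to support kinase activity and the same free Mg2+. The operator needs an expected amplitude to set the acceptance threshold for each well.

Expect about 280 pA in the standard solution. A planar chip dialyses the cell just as a pipette does, so internal MgATP reaches the channels and inhibits them.

Carrying over 900 pA seems reasonable because overexpressed TRPM6/TRPM7 heteromers have been reported to ignore MgATP. Native TRPM6, however, only raises the IC50 from about 1.5 to 3.2 mM in these cells. The reason for the discrepancy is unresolved. A threshold based on 900 pA could reject most healthy wells.

1. Predict the plateau as I = I0 / (1 + ([MgATP]/3.2)^1.8), where I0 is the nucleotide-free amplitude and concentration is in mM. Assuming complete block at saturation, about 90% remains at 1 mM, 70% at 2 mM and 30% at 5 mM.

2. Choose the concentration. For kinase support, start at 1–2 mM, which should leave roughly 800–630 pA, and confirm signalling with a positive control. Work near 3 mM to study relief from inhibition. To mimic the cytosolic range of roughly 2–7 mM, accept smaller currents.

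3. Keep free Mg2+ matched. It inhibits separately, with an IC50 of about 0.6–0.7 mM, and matching it does not prevent inhibition by MgATP.

4. Alternate nucleotide-free and candidate solutions across wells or runs. Read the fully developed current at +80 mV, at around 400 seconds, because external divalent cations keep inward current tiny. The parameters come from one cell type and may shift with free Mg2+, so titrate MgATP and refit if the ratio misses the prediction.

5. Confirm outward rectification and suppression by high internal Mg2+. Sensitivity to MgATP does not mean the cells have lost TRPM6.

6. Set the threshold and the number of wells from the amplitude and variance in the final solution, since leak and noise make up more of a smaller signal.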